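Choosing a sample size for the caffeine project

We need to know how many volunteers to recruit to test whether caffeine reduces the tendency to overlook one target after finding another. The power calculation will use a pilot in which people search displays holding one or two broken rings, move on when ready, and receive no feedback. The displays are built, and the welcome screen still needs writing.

Pilot scores arise from decisions about when to quit. People promised a ring persist until their first find, raising single-ring accuracy but hardly changing how often they find both. Your power calculation would inherit an inflated deficit.

1. Write "zero, one or two rings", include empty displays, and permit finishing without clicking, so quitting empty-handed feels legitimate.
2. Multiply the two ring types' single-target hit rates and subtract the both-found rate, giving the shortfall from independence.
3. Before calculating power, check single-ring misses, because the inflation's size is uncertain. If they last much longer than hits, revisit the wording.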